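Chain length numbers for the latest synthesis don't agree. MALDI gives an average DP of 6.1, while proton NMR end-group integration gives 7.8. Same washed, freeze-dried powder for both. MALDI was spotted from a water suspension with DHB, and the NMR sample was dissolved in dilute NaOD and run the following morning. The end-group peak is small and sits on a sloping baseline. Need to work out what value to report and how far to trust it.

I'd provisionally report an average DP of about 6 to 8, quoting both values and methods. Neither deserves its decimal yet.

I suspect the NMR most. A roughly 20% shortfall in that small integral explains the gap, and reducing ends can isomerise and degrade overnight in NaOD. MALDI probably reads low too, because shorter chains dissolve and ionise more readily.

I'll first rephase, correct the baseline and reintegrate, counting both anomers if it's a reducing end. Then I'll run a fresh solution immediately, with a delay of five times T1, and again next morning. A rising apparent DP would implicate the alkali.

If the fresh value is reproducible, I'll report that as the number average and use MALDI for the distribution. Otherwise, I'll try SEC in DMAc/LiCl.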